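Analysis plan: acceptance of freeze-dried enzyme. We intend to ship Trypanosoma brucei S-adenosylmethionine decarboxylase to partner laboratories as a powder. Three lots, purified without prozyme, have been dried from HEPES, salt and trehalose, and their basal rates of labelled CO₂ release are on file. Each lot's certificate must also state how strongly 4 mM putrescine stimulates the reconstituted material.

The certified value will be the ratio of blank-corrected rates from paired aliquots held for two hours at 37°C, one with putrescine and one with buffer, before substrate is added. Reactions started with freshly dissolved enzyme will be excluded, because the response appears to build slowly even at millimolar putrescine, and a good lot could look weak. Basal activity reportedly survives this treatment unchanged. Since the evidence is limited and may not extend to dried material, we will confirm that control activity holds steady and that a third hour adds no further stimulation.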